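Panning is meant to fish out antibody-like proteins that recognise a cell's surface. You spread a library over cultured cells, wash, and keep what sticks. Unfortunately, cells surround themselves with a secreted matrix, and its binders survive the wash too. Whenever a target is collected along with its surroundings, we attribute too much to the target.

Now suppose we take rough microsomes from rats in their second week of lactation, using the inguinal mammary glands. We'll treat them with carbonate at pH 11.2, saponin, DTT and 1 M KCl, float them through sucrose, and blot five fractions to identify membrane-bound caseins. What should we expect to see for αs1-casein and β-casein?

Once again we are keeping whatever a wash fails to remove. For the cell surface, read the microsomal membrane, and for the matrix, read the aggregated milk protein lying against it. We should suspect too many positives.

The analogy can't tell us how well carbonate works. That is a fact about these organelles: it leaves a minor but visible luminal residue, part of which floats. Aggregates may persist, or vesicles may trap protein. So expect both casein bands, and a temptation to call both proteins bound.

To tell them apart, open the microsomes while dissociating the casein micelles. Give them 30 minutes at 4°C in 25 mM HEPES-KOH pH 7.4 containing 0.1% saponin, 20 mM EDTA, 150 mM NaCl, 5 mM DTT and 0.3% Tween 20. Pellet, wash and float them. This milder-looking treatment extracts more completely, so β-casein should vanish from the gradient while some αs1-casein still rises with the membranes.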